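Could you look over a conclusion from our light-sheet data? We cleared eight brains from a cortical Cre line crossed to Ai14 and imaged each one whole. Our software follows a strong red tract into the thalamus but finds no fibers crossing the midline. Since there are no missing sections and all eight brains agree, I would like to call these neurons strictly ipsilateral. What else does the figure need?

It needs brains labeled brightly on just one side. Whole-brain imaging still misses axons that carry too little fluorophore, and your thalamic tract may be visible only because its fibers are bundled. With both cortices red, you also cannot separate arriving branches from local ones.

Inject one hemisphere with a strong Cre-dependent green virus, starting with 200 nL of AAV2-CAG-Flex-ArchT-GFP, and wait three to four weeks. Cover several areas and include large injections, since small negative ones tell you little. Verify that green somata are tdTomato-positive and restricted to the intended layer and side.

Then inspect both the callosum and the opposite cortex, mirror site first. Terminal branches can show up without a traceable crossing. Use serial sections if clearing dims the GFP.

For now, say that no crossing axons were detected and that a projection remains possible. Reporters can miss whole pathways, though how often is unknown. If the virus also shows nothing, give the sites and injection sizes, and add single-axon tracing before writing "strictly."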